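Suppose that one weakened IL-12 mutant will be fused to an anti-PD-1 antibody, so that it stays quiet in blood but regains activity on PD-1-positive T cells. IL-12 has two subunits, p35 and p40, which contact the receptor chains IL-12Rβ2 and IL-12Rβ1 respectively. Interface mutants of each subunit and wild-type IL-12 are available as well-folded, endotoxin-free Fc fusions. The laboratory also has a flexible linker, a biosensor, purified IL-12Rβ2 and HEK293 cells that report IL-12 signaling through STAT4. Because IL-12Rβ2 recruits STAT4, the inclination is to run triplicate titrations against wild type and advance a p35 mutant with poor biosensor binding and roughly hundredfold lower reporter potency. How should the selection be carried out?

Fc adds bulk and can change valency, either of which could shift potency. Our wild-type comparator carries it too, and the proteins are well folded and endotoxin-free, so a hundredfold loss probably reflects the interface. The HEK293 cells also have abundant receptors, which can flatter weak ligands, but that mainly affects how the numbers transfer to T cells. More seriously, without PD-1 they can show only that a mutant is quiet, leaving its recovery untested.

Would any equally weakened mutant recover equally well? The antibody holds IL-12 near the membrane, raising its local concentration, so it most readily replaces capture from solution. That capture depends substantially on p40 binding IL-12Rβ1. The p35 contact contributes affinity too, but it also brings in IL-12Rβ2 and holds the signaling pair together. Once IL-12 is caught by IL-12Rβ1, that step already occurs within the membrane, where another tether may add little. A p35 mutant could thus reach the right cell and still signal poorly, while a p40 mutant with the same soluble potency could be restored. The fact that IL-12Rβ2 recruits STAT4 may be a reason to preserve that contact.

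An intact p40 would also keep binding IL-12Rβ1 on bystander T and NK cells, potentially diverting the drug. Our IL-12Rβ2 biosensor would reveal neither problem, and selecting for poor binding on it would automatically discard the p40 candidates. Failed rescue is a substantial risk, although affinities and linker geometry leave us unsure which subunit will win.

We should use the triplicate titrations only to shortlist mutants of both subunits across a range of attenuation, then fuse each to anti-PD-1 through the flexible linker. We should express PD-1 in the reporter line at a level like that of activated T cells and titrate the fusions on matched positive and negative cells. The mutant to advance is the one with the widest PD-1-dependent potency gap and a near-wild-type maximum, provided that gap holds in primary T cells with and without PD-1 blockade.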